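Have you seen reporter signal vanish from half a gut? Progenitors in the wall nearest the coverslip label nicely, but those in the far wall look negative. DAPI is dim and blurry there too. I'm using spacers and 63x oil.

That pattern is almost certainly optical, since DAPI blurs too. Gut contents scatter light, and oil objectives lose signal and sharpness with depth in a mismatched mountant.

1. The simplest fix is to quantify only the near wall, over the same depth in every gut. Don't score far-wall cells as negative.
2. If you need both walls, use thinner spacers, or mount between two coverslips and image from each side. Flipping also confirms the cause, as the negative wall should become the bright one.
3. For a continuous stack, try a glycerol objective with glycerol mountant, or a mountant near refractive index 1.52 with your oil lens.

A few hours on sucrose solution before dissection reduces gut contents, if your experiment tolerates the diet change.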